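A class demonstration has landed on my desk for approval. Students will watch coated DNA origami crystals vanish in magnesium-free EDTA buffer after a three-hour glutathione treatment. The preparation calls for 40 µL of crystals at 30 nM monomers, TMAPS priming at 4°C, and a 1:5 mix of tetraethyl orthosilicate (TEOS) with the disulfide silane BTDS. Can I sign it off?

I pause at the mix, where a permanent component and a breakable one grow together. Speed may count for more than abundance: a small, reactive molecule probably knits its own network while a bulky one lags. If TEOS does that, the students will watch nothing happen and conclude that glutathione doesn't cleave disulfides.

So I can't sign yet. One part TEOS in six can be enough to stop the coating dissolving. I'll strike it out and compensate for the slower growth with plenty of BTDS: 1.9 µL undiluted per tube, warmed in stages to room temperature over eight hours, then shaken overnight.

Reports from other labs conflict, so I'll rehearse both versions, with and without fresh 10 mM glutathione, allowing at least three hours in EDTA. The class gets a recipe whose crystals disappear only after reduction.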